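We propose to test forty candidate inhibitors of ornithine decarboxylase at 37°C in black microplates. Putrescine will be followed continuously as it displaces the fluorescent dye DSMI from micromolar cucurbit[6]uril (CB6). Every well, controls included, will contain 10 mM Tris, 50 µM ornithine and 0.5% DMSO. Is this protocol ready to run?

Not yet. One supporting ingredient is held constant at thousands of times the reporter's concentration. In such excess, even feeble binding can take over a site. Mass spectrometrists meet this when their customary acetate buffer slows enzymatic iron-sulfur cluster assembly, possibly by competing for iron or an enzyme site.

Your abundant ingredient is DMSO, at 70 mM, and the contested site is the CB6 cavity. Inhibited and active wells will both start dim and barely change, so you could miss good compounds.

DMSO competes with DSMI, halving the signal at about 0.056% and leaving roughly a tenth at 0.5%. Matched controls cannot restore that window. Please keep DMSO at or below about 0.005% at detection, confirming the limit by titration in your buffer. Use aqueous stocks where possible. Otherwise, run the reaction without reporter and dilute timed aliquots 100-fold into CB6/DSMI. That leaves at most 0.5 µM putrescine, so show with matched standards that you can detect it.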